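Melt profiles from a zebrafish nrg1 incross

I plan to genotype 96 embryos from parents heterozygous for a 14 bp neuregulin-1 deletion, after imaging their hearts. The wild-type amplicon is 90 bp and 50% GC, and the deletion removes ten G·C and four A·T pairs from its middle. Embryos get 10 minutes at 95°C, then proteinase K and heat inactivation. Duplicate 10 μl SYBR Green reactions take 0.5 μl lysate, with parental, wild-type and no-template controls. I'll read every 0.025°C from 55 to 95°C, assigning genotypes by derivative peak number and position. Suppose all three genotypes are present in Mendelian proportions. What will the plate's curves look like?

You should expect three families of curves: a single high-temperature peak for wild types, a single lower peak for homozygous mutants, and a more complex profile for heterozygotes.

The two homozygous classes could be confused if the deletion barely changed the melting temperature, since each gives just one peak. Here, though, the product shrinks from 90 to 76 bp, and its GC content falls from 45 of 90 pairs to 35 of 76, or about 46%. Both changes destabilise it. As a rough estimate, the lost GC lowers the melting temperature by 1.6°C and the shorter length by another 1–1.4°C, for a total of 2.5–3°C. Variation between wells containing a small, equal volume of lysate is typically a few tenths of a degree, and your readings are much finer still. The shift is ample for telling them apart.

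Heterozygotes make both products, and some strands reanneal into heteroduplexes with a 14-base loop. These melt earlier, adding a low-temperature peak or shoulder below the two homoduplex peaks, which may partly merge. The parental controls will show you the exact shape.

The plate should therefore sort cleanly into about 24 embryos with one peak matching the wild-type control, about 24 with one peak roughly 3°C lower, and about 48 with multiple peaks matching the parents. Duplicates should agree, and no-template wells should show no product peak.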